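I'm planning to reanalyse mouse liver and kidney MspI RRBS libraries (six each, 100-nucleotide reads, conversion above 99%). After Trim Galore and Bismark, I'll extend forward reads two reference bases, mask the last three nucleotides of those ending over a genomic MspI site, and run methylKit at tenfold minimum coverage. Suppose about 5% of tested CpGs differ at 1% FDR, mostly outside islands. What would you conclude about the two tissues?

Let's follow one DNA molecule. In the liver or kidney it carries its cell's methylation pattern, and once it is extracted, nothing writes or erases those marks while it waits. MspI cuts CCGG whether or not the inner cytosine is methylated. End repair then fills in the overhang with a new cytosine that has never been in a mouse. Bisulfite treats that base like any other, so a read running through a short fragment reports an artificial state at its end. That is the base we want to mask.

Could we also be masking real cytosines? Our molecule might retain an internal CCGG because digestion missed it or a neighbouring site was too close, or it might carry a variant where the reference shows a site. But the read must also stop almost exactly there. Uncut sites are a small minority, and few will coincide with a read's last bases. We would need widespread, tissue-dependent losses to change the result, whereas we expect slight losses in both tissues. Masking also ignores methylation state, so it mainly costs coverage.

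During conversion, fewer than 1% of unmethylated cytosines escape. That is far too few to mimic tissue differences of tens of percentage points.

So we can conclude that liver and kidney really differ in methylation at a modest share of assayed CpGs, roughly 5% by this test, mainly outside islands. That fits islands staying largely unmethylated in both while other regions, including enhancers, vary. The figure describes the CpG-rich fraction that RRBS samples, averaged over each organ's cell types.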